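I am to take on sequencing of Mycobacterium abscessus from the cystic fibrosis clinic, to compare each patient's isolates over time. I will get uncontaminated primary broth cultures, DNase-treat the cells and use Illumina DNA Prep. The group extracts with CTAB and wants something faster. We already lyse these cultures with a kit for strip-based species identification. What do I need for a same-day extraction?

Above all, I need to sequence a few cultures extracted both ways, including a low-yield one, before changing anything. What I know about quick lysis comes from limited evidence on M. tuberculosis, and my organism may behave differently.

I'll check that our strip kit uses GenoLyse. For tuberculosis, it maps about as well as CTAB when followed by ethanol precipitation and bead clean-up. I'll use cells from 5 mL, give them 10 minutes at 95°C, precipitate, clean with an equal volume of AMPure XP and run 10 library PCR cycles. I won't skip either clean-up, since it's unclear what can be dropped.

Comparing concentrations would be easier, but it could mislead me. Xpert buffer can give plenty of tuberculosis DNA and still fail library preparation, so I won't borrow that. A 615 bp pncA PCR flags that failure. I'd need primers suited to my species, and even a band wouldn't guarantee good reads.

If amplification fails, I'll troubleshoot. Otherwise I'll sequence, and leave CTAB only if mapping and depth per read are comparable or better.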